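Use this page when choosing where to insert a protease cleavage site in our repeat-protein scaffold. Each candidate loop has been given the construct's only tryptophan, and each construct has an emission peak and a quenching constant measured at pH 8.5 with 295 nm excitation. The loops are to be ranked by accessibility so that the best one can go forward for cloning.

Measure the scaffold without any tryptophan before ranking loops.

1. Match its concentration, pH and settings to the candidates. Tyrosines can ionize at this pH, and tyrosinate excited at 295 nm emits at 340-345 nm, making buried positions appear accessible.
2. If emission is negligible, rank normally, since the signal belongs to tryptophan.
3. If it is appreciable, remake the candidates with 7-azatryptophan and compare their quenching using 310 nm excitation and 380 nm detection, because background subtraction is only approximate.
4. Confirm that unlabelled constructs show no band and labelled ones still function, or the ranking may mislead.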